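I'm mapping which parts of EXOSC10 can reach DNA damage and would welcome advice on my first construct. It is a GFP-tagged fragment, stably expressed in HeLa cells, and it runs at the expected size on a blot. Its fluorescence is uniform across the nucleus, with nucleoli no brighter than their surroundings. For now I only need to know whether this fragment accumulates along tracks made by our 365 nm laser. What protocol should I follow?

Full-length endogenous EXOSC10 is awkward in this assay because it is so concentrated in nucleoli that stripes get missed. An hour of 40 nM actinomycin D helps by dispersing it. Your fragment is already spread evenly, though, so that obstacle is absent and you can use the ordinary protocol without the drug.

1. Give the cells 10 µM BrdU overnight, along with a line expressing nuclear GFP alone as a control for the tag.
2. Choose cells of similar, moderate brightness, photograph them, and irradiate with the same settings throughout.
3. Follow the GFP signal, then fix at 30 minutes and stain for γH2AX to confirm where damage formed.
4. Record the percentage of γH2AX tracks with GFP enrichment, taking 20–30 cells per preparation in three independent experiments.

If the γH2AX tracks are clear and the GFP stays flat, report no detectable recruitment of the fragment under those conditions. Check each later construct in undamaged cells, since one that collects in nucleoli would change how you design a comparison.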